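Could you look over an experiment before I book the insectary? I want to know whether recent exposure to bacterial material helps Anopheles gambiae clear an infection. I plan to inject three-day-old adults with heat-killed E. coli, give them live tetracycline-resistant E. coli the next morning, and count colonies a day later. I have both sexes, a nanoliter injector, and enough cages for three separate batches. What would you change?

Keep the heat-killed preparation. It becomes a poor choice when larvae are treated and adults are tested, because protection across metamorphosis seems to need a stimulus that persists, such as live bacteria or undegradable beads. Your mosquitoes receive both injections as adults, a day apart, so that concern does not apply. Dead cells also spare you from interpreting two overlapping infections.

1. Grow laboratory E. coli overnight in LB at 37°C and adjust it to an OD600 of about 5. Plate a dilution to establish the concentration, then heat the suspension at 95°C for 10 minutes. Plate it again to confirm that nothing grows.
2. Assign mosquitoes at random to no pretreatment, sterile LB, or killed cells. Inject 69 nL into the thorax. Allow for losses so that each batch finishes with at least ten per treatment and sex.
3. The next morning, challenge all three groups with fresh resistant bacteria, aiming for about 34,000 colony-forming units in 69 nL.
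4. Plate that inoculum too, since optical density is only a rough guide. The delivered dose equals colonies × dilution factor × injected volume ÷ plated volume, with both volumes in the same units.
5. After 24 hours, record deaths, homogenize each survivor separately, and spread dilutions on tetracycline agar.
6. Complete all three batches with fresh cultures. Analyze the loads by treatment, sex and their interaction, accounting for batch. Males tend to carry more bacteria, so pooling the sexes could blur the result.

The key comparison is killed cells against sterile LB, which separates the effect of bacterial material from that of the wound and the medium. Protection is not guaranteed, but this design tests it fairly. If loads fall, describe the result as short-term immune activation, since you have not shown that immunity returned to rest between injections.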